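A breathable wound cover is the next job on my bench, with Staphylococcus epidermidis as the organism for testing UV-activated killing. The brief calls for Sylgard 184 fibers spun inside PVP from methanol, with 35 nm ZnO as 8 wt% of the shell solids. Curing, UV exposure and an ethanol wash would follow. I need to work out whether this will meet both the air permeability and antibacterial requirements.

As specified, my cover would barely pass air, and washing would strip much of its ZnO. The fibers would look perfectly normal beforehand.

I'll spin a ZnO-free shell, cure, and wash first. Then each 6 cm mat gets 9.1 mL of 0.108 mg/mL ZnO in isopropanol and two hours at 365 nm and 5 mW/cm². That holds more ZnO, kills bacteria under UV and leaves most mats about as breathable as before. I'll rewrite the brief accordingly, checking washed covers against several plain mats for airflow before testing our organism.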